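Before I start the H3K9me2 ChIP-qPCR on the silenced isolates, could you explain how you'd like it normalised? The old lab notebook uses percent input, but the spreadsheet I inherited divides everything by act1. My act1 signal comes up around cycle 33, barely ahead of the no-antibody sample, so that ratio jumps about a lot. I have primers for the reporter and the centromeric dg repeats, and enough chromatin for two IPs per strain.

Use percent input as the main measure, and stop dividing by act1. It carries very little H3K9me2, so a signal near the no-antibody sample is what you should see, and dividing by something at cycle 33 mostly adds noise. Keep it as a negative control, plotted alongside the reporter and dg.

Set aside 5 to 10% of the chromatin volume used per IP before adding antibody, and reverse the crosslinks and purify it in parallel. For a 10% input, subtract 3.32 from its Ct, or 4.32 for 5%. Percent input is then 100 times 2 to the power of (adjusted input Ct minus IP Ct), provided the elution and template volumes match. Correct for any further dilution, and check that each primer pair is about 90 to 110% efficient on an input dilution series.

The dg repeats are your positive control and should be far above act1 in every strain with intact centromeric heterochromatin. Reporter divided by dg, using the percent input values, is a useful secondary measure if IP efficiency varies. Use it only when dg is broadly similar across strains, since a mutation or redistribution of silencing factors can change dg too.

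With two IPs per strain, I'd use both for H3K9me2 and run a no-antibody control on pooled leftovers, if there are any. Otherwise, give up one IP from a couple of representative strains. Include the unsilenced parent, which is your key comparison, and a clr4 deletion if available, since that is the best measure of background. Two IPs from one chromatin prep are technical replicates, so confirm the important differences with independent cultures, ideally three in total.

Run the qPCRs in triplicate, and check that the reporter primers don't also amplify the endogenous gene or a remaining minigene, which would dilute the apparent enrichment. If the old spreadsheet contains input Cts, you can recalculate those results the same way.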